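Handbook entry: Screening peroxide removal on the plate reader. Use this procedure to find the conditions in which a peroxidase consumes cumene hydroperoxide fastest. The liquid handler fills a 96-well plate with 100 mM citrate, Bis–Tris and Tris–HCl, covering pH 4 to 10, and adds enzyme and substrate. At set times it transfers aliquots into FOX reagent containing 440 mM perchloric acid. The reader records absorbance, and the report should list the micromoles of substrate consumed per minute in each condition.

Check the color response in every condition before accepting a single calibration for the plate. FOX signal depends on the sample's buffer and pH despite the large excess of acid. Equal cumene hydroperoxide concentrations give about twice the signal in Tris–HCl at pH 10 as at pH 8. With one curve, equal consumption would therefore look about twice as fast at pH 10, in wells just as in cuvettes.

1. Freshly dilute cumene hydroperoxide to one concentration in every buffer at every pH, in triplicate and without enzyme. With the concentration fixed, differences in signal reveal differences in assay response.
2. Choose a level well above the blank and within the linear range. Noise or saturation could otherwise hide a mismatch.
3. Develop all wells with one reagent batch, using the screen's volumes and timing, so that only the sample buffer varies.
4. Subtract each condition's own blank. This removes background color, although it cannot correct a difference in slope.
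5. Compare each mean with that of the calibration buffer. Conditions that agree within your acceptable error can share a curve for this reagent and hydroperoxide.
6. Wherever they disagree, the first remedy to try is a separate standard series at that pH. Use the reaction's buffer batch and concentration, so that standards experience the same conditions as samples.
7. Fit only the linear region and calculate concentration as (blank-corrected absorbance − intercept) / slope, using the matching curve. Multiply the initial fall in concentration per minute by the reaction volume to obtain the amount consumed per minute.

Extra reaction wells cannot replace these steps, because every replicate carries the same bias. Nor can a correction based on pH alone, because the identity of the buffer also matters. Reserve a plate for the check, and rank conditions only after assigning each a suitable curve.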